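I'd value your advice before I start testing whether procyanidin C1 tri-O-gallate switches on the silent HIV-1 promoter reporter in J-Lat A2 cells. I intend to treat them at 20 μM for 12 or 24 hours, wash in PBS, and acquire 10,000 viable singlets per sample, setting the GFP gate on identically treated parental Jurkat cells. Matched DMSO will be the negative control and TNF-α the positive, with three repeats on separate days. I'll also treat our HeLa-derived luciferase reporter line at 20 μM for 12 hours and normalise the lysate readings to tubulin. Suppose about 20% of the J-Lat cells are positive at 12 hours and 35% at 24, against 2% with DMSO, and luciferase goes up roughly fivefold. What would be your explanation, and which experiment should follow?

My first thought is whether 20 μM could be toxic enough to create the appearance of activation. Going from 2% to 20% by selective survival would require losing about 90% of the negative cells within 12 hours while sparing the positives, which would be obvious during acquisition. Differences in growth could not do it in less than one doubling. You are also counting viable singlets, and the treated parental gate accounts for fluorescence from the compound or from stressed cells. Then there is the fivefold luciferase rise, in another cell type with a different readout, and tubulin normalisation corrects for the amount of cell material. Cell loss does not plausibly explain that combination.

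So I would conclude that the compound activates the HIV-1 LTR, with more cells accumulating detectable GFP by 24 hours. The route is the next question, and NF-κB is the natural first candidate. I would compare wild-type and κB-site-mutant LTR luciferase reporters at 20 μM for 12 hours, with DMSO and TNF-α alongside. Losing induction in the mutant would indicate that the compound works through those sites.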